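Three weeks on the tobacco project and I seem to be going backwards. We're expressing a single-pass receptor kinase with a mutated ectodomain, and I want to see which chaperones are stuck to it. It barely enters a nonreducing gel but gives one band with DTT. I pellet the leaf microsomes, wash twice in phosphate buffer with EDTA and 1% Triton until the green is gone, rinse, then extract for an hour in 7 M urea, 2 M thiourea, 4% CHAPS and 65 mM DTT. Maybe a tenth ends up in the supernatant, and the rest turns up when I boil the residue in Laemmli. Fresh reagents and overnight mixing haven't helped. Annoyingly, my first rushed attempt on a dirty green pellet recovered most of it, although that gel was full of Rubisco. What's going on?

Most likely, Triton is clumping your disulfide-linked receptor into larger aggregates that your extraction mix can't dissolve, probably because transmembrane segments stick together once stripped of lipid. Your green pellet kept its lipid. Start with fresh microsomes, remove Rubisco with detergent-free washes, which should also retain more chaperones, and extract the still-green pellet directly in your complete mix, including DTT.

Less likely, your extraction may be too acidic for DTT, so try adding 40 mM Tris, pH 8.5. Blot the Triton washes too, since they may be removing the extractable receptor.

To check, split one preparation, wash with or without Triton, and extract each with your current mix, with added Tris, or with Tris plus 2% ASB-14. Blot equal proportions of supernatants and residues.

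Failing that, heat in 2% SDS with DTT, cool, acetone precipitate and redissolve in urea buffer. Run empty-vector leaves alongside, and confirm candidate chaperones by co-immunoprecipitation, since pelleting together doesn't prove binding.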